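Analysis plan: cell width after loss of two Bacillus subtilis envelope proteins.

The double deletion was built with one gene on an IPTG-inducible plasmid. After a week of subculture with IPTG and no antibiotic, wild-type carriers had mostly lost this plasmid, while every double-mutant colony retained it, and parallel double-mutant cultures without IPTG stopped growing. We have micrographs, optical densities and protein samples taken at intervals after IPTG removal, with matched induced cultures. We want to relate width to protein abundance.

A strain's construction history cannot by itself show that it needs its complementing plasmid, because recombination bias or a slight growth cost can conceal viable mutants. When that history is the only evidence, one should try curing and sequence the resulting clones before settling for depletion. Here, however, the double mutant kept an unselected plasmid that wild type readily lost, and it stopped growing without inducer. The requirement is supported independently, so we will analyze the depletion as designed.

We will quantify the supplied protein by immunoblot at each time point, normalize to total protein, and express it as a fraction of the matched induced culture. A dilution series will establish the linear range and detection limit.

For each independent culture, we will calculate median cell width, subtract the median of its induced partner, and plot the difference against remaining protein. Cultures will be the unit of replication. Growth curves will appear alongside, with samples taken after growth arrest marked. We will describe the cells as depleted and limit conclusions to these growth conditions.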